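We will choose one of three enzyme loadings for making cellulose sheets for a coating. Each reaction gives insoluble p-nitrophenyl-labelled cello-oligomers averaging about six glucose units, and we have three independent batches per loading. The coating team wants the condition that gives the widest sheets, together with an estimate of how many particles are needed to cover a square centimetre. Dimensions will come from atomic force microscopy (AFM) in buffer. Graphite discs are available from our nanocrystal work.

All batches will be imaged on mica, because both the ranking and the particle count depend on outlines. On graphite, this material appears as soft, rounded, poorly tracked features whose height is deceptively close to that of the rigid sheets seen on mica. Since count scales inversely with area, a twofold width error would become roughly a fourfold error in the estimate.

1. Disperse each batch in water at about 4 mg/mL and spread 60 µL on about 1 cm² of freshly cleaved, untreated mica.
2. Air-dry for 16 hours at room temperature. Rinse with deionised water and remove droplets with gentle carbon dioxide flow.
3. Apply a nail polish border and let it set. Mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.
4. Image in tapping mode with a probe of about 0.25 N/m and 5 nm radius, keeping the force low to avoid moving sheets.
5. Select isolated sheets only. If fields are crowded, reduce the deposited amount equally for all batches.
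6. Require matching trace and retrace and an unchanged outline on rescanning. Phase will be supporting evidence only, since it also responds to adhesion.
7. Take several height profiles per sheet. Expect about 0.5 nm per glucose unit plus a little for the label. Flag heights near 8–10 nm as possible double sheets or longer chains.
8. Rank conditions using batch mean widths. Estimate the minimum count per square centimetre as 10¹⁴ divided by mean sheet area in nm², assuming no gaps or overlap.

The results will describe mica-bound, dried and rehydrated particles, which may differ from those in the coating suspension. The effect of drying is unknown, and dilute or never-dried deposition is untested. Evidence for the support effect is limited and mostly qualitative, but we can check it by imaging one batch on both surfaces.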